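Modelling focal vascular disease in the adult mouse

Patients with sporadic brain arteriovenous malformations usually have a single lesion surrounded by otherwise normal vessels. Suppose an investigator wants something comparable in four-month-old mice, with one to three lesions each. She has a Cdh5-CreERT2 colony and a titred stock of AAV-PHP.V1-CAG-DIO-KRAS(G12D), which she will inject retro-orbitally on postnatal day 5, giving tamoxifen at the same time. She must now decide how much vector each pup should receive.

The dose should be calculated from the number of lesions wanted. Multiply the desired mean count by roughly 1.6×10⁷ genome copies (GC), so that two lesions call for about 3×10⁷ GC per pup. Scaling down from ordinary gene delivery overshoots, because those doses aim at widespread transduction, whereas each malformation needs only a rare initiating event. Even 1×10⁹ GC can be expected to produce around sixty lesions and shorten survival. The conversion is thinly supported, so pilot each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, checking whole-brain counts and survival to the intended age.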